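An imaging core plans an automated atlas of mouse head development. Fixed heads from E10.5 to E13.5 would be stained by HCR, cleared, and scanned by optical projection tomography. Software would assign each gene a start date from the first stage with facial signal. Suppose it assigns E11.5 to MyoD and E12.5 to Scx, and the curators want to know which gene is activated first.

**How do such dates arise?** They mark when signal first becomes detectable. Light-sheet whole mounts miss low E11.5 facial Scx that fresh-frozen sections reveal, even when ribs and limb stain well.

**Does tomography avoid this?** That is unproven, since the responsible step hasn't been isolated.

**What should the curators do?** They should start with unfixed, frozen sections, including the blank stages, and run on-slide HCR for both genes. They should image uncleared by confocal, confirming location and signal above a matched no-probe slide. If the genes tie, they should examine younger embryos before publishing an order.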